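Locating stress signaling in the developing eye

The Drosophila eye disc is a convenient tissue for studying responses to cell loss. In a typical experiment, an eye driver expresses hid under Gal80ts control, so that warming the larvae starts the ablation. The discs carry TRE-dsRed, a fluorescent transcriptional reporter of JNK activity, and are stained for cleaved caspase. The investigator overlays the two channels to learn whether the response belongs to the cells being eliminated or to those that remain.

The overlay depends on when the tissue is fixed. A transcriptional reporter becomes visible hours after caspase activation, whereas cells far into apoptosis can lose their reporter signal. Immediate dissection may therefore suggest that nothing responds, and prolonged induction that only survivors do. The schedule should be chosen to keep the reporter visible in dying cells, even if fewer cells are killed.

In wing discs carrying puc-lacZ, about 6 h of induction and 6 h of recovery serves this purpose. A different tissue and reporter require their own time course.

1. Include UAS-GFP to mark the driver domain throughout recovery, and grow the larvae at 18 °C.
2. Induce at 30 °C. For eye discs with TRE-dsRed, 12 h is a reasonable first pulse.
3. Return the larvae to 18 °C and fix groups after 0, 6, 12 and 24 h. Expect a weak signal at first, a maximum at around 6 h, and little after a day.
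4. Compare each recovery group with the 0 h group and with identically treated discs that lack hid.
5. Correct the schedule. Where caspase is active but dsRed has not yet risen, prolong recovery first. Where death is widespread and dsRed is restricted to survivors, use a briefer pulse before judging the dying cells negative.
6. Score GFP independently of caspase. Reporter-positive survivors within the driver domain may be responding to the Hid they made themselves, and so do not demonstrate signaling between cells.

These times rest on qualitative imaging of few schedules, and the contributions of pulse length and cooling have not been separated from total elapsed time. The investigator's own series should settle the choice. Direct readouts such as phospho-JNK may need different timing. Loss of signal through apoptosis is not expected when p35 blocks death, because undead cells retain reporter expression.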